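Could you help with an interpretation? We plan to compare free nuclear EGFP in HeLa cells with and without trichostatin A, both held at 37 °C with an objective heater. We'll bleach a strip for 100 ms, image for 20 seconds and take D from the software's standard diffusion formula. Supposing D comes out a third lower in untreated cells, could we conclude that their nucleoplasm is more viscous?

Temperature is the usual worry, but yours is controlled and equal in both groups. I'm more interested in your letting one number speak for every molecule. When a fit allows only one speed, a few stragglers drag that speed down, and a change in their number looks like a change in everyone's pace.

Here the stragglers would be slowly moving EGFP, which lingers in the beam and is bleached disproportionately. A few percent in the untreated nuclei could produce your difference with the fast D unchanged, and you would blame viscosity wrongly. If the formula assumes an instantaneous bleach, that lowers D too.

Labs disagree about whether free fluorescent protein has a slow pool, so test your own cells. Simulate recovery within each nuclear outline, including the 100 ms bleach and the delay before imaging. Fit one component first in each group, average the residuals across nuclei and inspect the earliest frames. Then try two components, starting near 50 and 1 µm²/s with 5% slow. Keep the second only where it removes a reproducible mismatch, and compare the fast D and slow fraction separately. If only the fraction differs, you have no evidence of higher viscosity.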